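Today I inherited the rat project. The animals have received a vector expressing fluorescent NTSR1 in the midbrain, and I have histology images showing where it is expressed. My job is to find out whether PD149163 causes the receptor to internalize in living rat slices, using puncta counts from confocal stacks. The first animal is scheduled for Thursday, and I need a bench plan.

I should recover and hold the slices in 1 μM SR48692 and take them out only to image. Otherwise, neurotensin that is probably released during dissection and slicing can pull receptors inside early, and I could mistake a spent surface pool for a weak response in rats. The antagonist is reversible, and in mouse tissue its carryover does not prevent a response to high-dose agonist.

I need two carbogenated solutions. Both contain (mM) 25 NaHCO₃, 25 glucose, 2.5 KCl and 1.25 NaH₂PO₄. The cutting solution also has 87 NaCl, 75 sucrose, 0.5 CaCl₂ and 7 MgCl₂. The imaging ACSF instead has 125 NaCl, 2 CaCl₂ and 1 MgCl₂.

On Thursday I will make 250 μm slices at 4 °C, warm them in cutting solution at 33 °C for half an hour, and let them wait at room temperature. The antagonist must cover the entire wait. I will add it from the warming step, although that timing is a judgment call.

Each slice then goes into antagonist-free ACSF at 31–34 °C for a reference stack. Next comes 10 μM PD149163, with stacks at 15, 30, 45 and 60 minutes. Some vesicle-sized puncta will be there from the outset, so I will score change within each slice. Afterward I will swap out parts exposed to agonist and clean those exposed to antagonist with 70% ethanol, then water.

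My controls are slices with no treatment and slices under continuous block, whose counts should be stable or drift down. I will look for a gap by 15–30 minutes and extend the wash if well-outlined cells react slowly.

These settings come from sparse mouse evidence, and antagonist protection does not work for every receptor. I will validate it in rat by also stimulating slices that were never pretreated. I will make no claims about potency, onset or low doses, where lingering blocker could mislead me.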